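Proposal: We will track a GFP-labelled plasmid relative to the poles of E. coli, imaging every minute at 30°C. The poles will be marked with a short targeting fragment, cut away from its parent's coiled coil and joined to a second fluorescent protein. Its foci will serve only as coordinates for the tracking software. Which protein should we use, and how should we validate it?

Review: A truncated protein on a bulky label gives me pause, because a label can provide contacts that the truncation removed. The obvious red partner, mCherry, seems able to replace a lost dimerization domain even when the usual controls are clean. A claim that the fragment suffices would therefore need monomeric and dimerizing versions of one fluorescent protein.

That error, however, requires attributing the fusion's behaviour to the fragment, and you want only coordinates. A pole is in the same place whether or not the tag helps the marker bind there. Use mCherry, confirm against phase contrast that the foci are polar and the cells grow normally, and begin tracking.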